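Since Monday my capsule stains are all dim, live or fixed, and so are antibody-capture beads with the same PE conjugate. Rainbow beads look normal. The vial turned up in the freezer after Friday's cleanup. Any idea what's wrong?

Freezing has almost certainly damaged the PE conjugate. PE is a protein that tolerates freezing poorly. The dim capture beads point to the reagent, and the normal rainbow beads clear the cytometer.

Replace the vial, since the damage won't reverse and adding more won't reliably compensate. To confirm, stain capture beads with the old and new vials side by side. While you wait, any properly stored PE antibody that binds those beads should look bright. If that is dim too, make fresh staining buffer.

Titrate the replacement if it's a different lot, and repeat the runs since Monday. Store it at 2 to 8 °C in a dark box marked "do not freeze", and check whether other PE, APC or tandem conjugates were moved on Friday.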